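A step intended to stop a process often only reduces it, and the remainder can add up. In trypanosome transport experiments, radioactive labelling is supposed to end upon dilution into ordinary medium. Some lines keep incorporating label, possibly from stores inside the cell, so the labelled protein appears to leave more slowly than it does.

Irradiation is likewise supposed to end life in a soil sample. Hardy cells sometimes persist, and given water and time they can become numerous enough to inflate the counts of an introduced strain. The mechanisms differ, but both measurements rest on an unverified zero.

Exercise

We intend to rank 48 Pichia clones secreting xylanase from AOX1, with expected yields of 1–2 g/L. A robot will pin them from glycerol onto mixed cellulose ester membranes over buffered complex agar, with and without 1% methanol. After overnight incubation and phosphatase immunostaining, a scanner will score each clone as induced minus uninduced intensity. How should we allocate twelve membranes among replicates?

Solution

The subtraction treats an idle system as contributing nothing. If it contributes steadily to a signal that accumulates, every replicate inherits the same bias. Withholding methanol is our dilution or irradiation, and the night on the membrane gives the remainder time to grow. Scores would be too low, and the best clones could score nearly zero.

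On nitrocellulose, a strong secretor can stain fully whether given no methanol or 1%, probably because the promoter partly derepresses and the colour saturates. A visible dose response, at roughly 0.05–0.2%, appears to need weak secretion. The evidence is sparse and our membrane differs, so spend two membranes on a pilot at 0 and 1%, incubated apart, with an empty-vector strain as the negative on both. If the clones are equally dark on both and that strain is pale, abandon the subtraction. Use the blots only to identify secretors, and put the replication into Western blots of serially diluted supernatants from cultures of matched density.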